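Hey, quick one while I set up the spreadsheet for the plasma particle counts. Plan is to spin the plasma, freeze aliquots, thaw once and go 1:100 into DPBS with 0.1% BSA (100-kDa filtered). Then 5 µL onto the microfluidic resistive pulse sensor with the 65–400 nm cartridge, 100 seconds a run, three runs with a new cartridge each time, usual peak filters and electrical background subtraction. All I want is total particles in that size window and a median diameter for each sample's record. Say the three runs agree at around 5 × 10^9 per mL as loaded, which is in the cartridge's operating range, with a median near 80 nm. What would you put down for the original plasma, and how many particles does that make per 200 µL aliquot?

Before multiplying by 100, I want to be comfortable that the counts came from the plasma, since anything in the diluent gets multiplied too. Electrical background subtraction won't remove real particles, and BSA can contain aggregates. But I read your diluent as filtered with the BSA already in it, and a 100-kDa membrane removes material far smaller than 65 nm. Albumin itself, at roughly 7 nm, is too small to register. The diluent would need to supply 5 × 10^8 particles per mL to cause even a 10% error, which seems unlikely after that filtration.

Next I wonder whether a median of 80 nm, so near the lower limit, could reflect noise. To dominate the count, noise would have to survive the peak filters and subtraction at similar levels on three separate cartridges. Plasma particles also become much more abundant towards smaller sizes, so a median just above the cutoff is what I'd expect. It does mean that both the count and the median belong specifically to this size window.

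The arithmetic is then 5 × 10^9 per mL times 100, giving 5 × 10^11 per mL. That is plausible for plasma, where large lipoproteins usually far outnumber extracellular vesicles. Since you want total particles, those belong in the count.

I'd put down about 5 × 10^11 particles per mL of plasma, with a median diameter of about 80 nm, labelled as total particles of 65–400 nm in spun, once-thawed plasma. Each 200 µL aliquot then holds about 1 × 10^11 particles. The 5 µL loading volume doesn't enter the calculation, and the median needs no dilution correction.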